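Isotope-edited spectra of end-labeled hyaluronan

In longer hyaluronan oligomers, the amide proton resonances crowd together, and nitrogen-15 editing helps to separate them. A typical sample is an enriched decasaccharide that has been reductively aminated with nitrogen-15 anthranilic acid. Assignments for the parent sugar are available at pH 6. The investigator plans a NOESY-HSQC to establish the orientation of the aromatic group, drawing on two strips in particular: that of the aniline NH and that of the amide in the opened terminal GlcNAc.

Each strip arises from a proton that stays on its nitrogen long enough for magnetization to be transferred and detected. Rapid exchange with water weakens it regardless of enrichment. The aniline NH appears to exchange through protonation well into the alkaline range, while the linker amide withstands more hydroxide than tabulated rates imply. A search that ends at the calculated compromise of pH 7.5 to 8 can therefore miss the best conditions by up to two units.

Survey the conjugate from pH 6 to roughly 10 in 95% H2O and 5% D2O, at the planned acquisition temperature, adding extra points above 8.5. Expect the best balance around 9.4, but verify it, as this number derives from just one shorter oligomer. Use quick HSQCs alongside 1D spectra to follow the two linker signals, since interior amides may fade differently. Select the pH that most favors the weaker one.

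Next, assign the conjugate's protons and carbons at that pH and at 6. Matching shifts justify extending the model across the interval, whereas appreciable differences may confine it to alkaline solution. Keep the parent sugar near pH 6, because base can epimerize or degrade its reducing end.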